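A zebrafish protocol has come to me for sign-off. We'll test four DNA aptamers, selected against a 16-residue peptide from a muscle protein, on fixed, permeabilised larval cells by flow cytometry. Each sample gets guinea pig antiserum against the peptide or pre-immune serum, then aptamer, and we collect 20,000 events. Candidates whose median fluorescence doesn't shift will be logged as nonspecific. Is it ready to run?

The last step gives me pause, because it lets one reagent's footprint decide whether another has found the right molecule. Competition reports on shared space. Two binders that arose under different pressures can settle on neighbouring patches of the same target and show no competition at all.

The guinea pig will have responded to whatever was immunogenic, a constraint the aptamers never faced, and sixteen residues leave room for two epitopes. In tissue sections, an anti-peptide serum can leave an aptamer's site open. The evidence is narrow, and for this serum and these cells it's only a suspicion. Still, a cytometer couldn't distinguish that from binding to the wrong protein, so our error would be to discard a good candidate.

I'll change the entry for an unshifted peak to "specificity unresolved" and add two checks. For the first, we'll put the serum's antibodies on protein A beads, incubate with or without 3 µM peptide, and wash three times. Each aptamer goes on at 1 µM for an hour, followed by washing, elution and qPCR. One using a free epitope should be enriched with peptide, unlike any that the serum blocks.

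For the second, we'll stain cells with 250 nM aptamer premixed with a 50-fold excess of recombinant protein, treating those as starting amounts for cytometry. A specific candidate's peak should move down while an unrelated aptamer's stays put. I'll sign once both are written in.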